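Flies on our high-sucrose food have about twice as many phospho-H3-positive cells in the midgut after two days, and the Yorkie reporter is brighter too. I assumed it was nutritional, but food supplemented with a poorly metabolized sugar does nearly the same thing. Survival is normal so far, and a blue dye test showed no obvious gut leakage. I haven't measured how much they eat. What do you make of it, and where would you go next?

My best bet is osmotic stress, since both sugars could draw water from enterocytes and provoke Yorkie-driven repair. Normal survival and no dye leakage don't exclude mild damage. Altered feeding or microbiota come next.

1. Measure intake by dye consumption and excretion over 24 hours, since flies eat less of concentrated food.
2. Repeat with a plain agar water source. Rescue would point to water balance, making this your quickest test.
3. Compare both sugars with sorbitol at three matched osmolalities, keeping yeast constant and counting 15 guts each from mated females. Overlapping responses support osmolality.
4. If responses diverge, try antibiotics, since bacteria may use sugars that flies can't.

Then check upd3 and puc reporters for stress, and knock down yki in adult progenitors to test whether proliferation requires it.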